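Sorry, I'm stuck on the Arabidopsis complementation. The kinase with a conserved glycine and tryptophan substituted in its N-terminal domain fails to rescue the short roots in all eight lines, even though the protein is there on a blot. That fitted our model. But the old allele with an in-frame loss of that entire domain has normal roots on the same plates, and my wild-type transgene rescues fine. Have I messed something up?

Probably not. Your wild-type transgene rescues, and eight failing lines make position effects unlikely. My best bet is that the substitutions misfold the N-terminal domain, which then disables the rest of the kinase through aggregation, mislocalisation or obstruction. Conserved glycines and tryptophans are often structural, and a band on a blot doesn't show that a protein is folded. A clean deletion avoids that damage, so both results can be right, but the deletion is the better test of necessity. It suggests the domain is dispensable for root growth under these conditions.

A second possibility is that the domain is regulatory. If it normally inhibits the kinase until a signal arrives, your substitutions could lock it off, while deletion leaves it active. The third is that the old allele isn't quite what its description says, so genotype that seed stock and sequence its cDNA to confirm what is missing. Resequence your mutant construct as well if you have only checked the altered sites.

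The most informative experiment is to make the exact deletion in your rescuing construct, with the same promoter and tag, and transform the same short-root background. Copy the old allele's boundaries and keep whatever linker it retains, since trimming down to the kinase core could remove something else it needs. If it rescues, the domain is dispensable and the mutated version is interfering. If it fails despite good expression, suspect a modifier in the old line or an effect of the tag. You can get an early answer from 15 to 20 independent T1 seedlings, ideally selected by seed fluorescence because antibiotics distort root growth.

While those grow, compare your existing mutant and wild-type transgenic lines for localisation, solubility and, if possible, kinase activity after immunoprecipitation. Aggregation or ER retention would favour misfolding, whereas a soluble, correctly localised but inactive protein would keep both obstruction and the regulatory explanation open. Check whether the two residues are buried in an AlphaFold model, and if so, choose conserved surface residues for the next mutants.

For now, I'd write that the substitutions abolish complementation whereas the deletion allele has normal roots, and avoid saying that the domain is required.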